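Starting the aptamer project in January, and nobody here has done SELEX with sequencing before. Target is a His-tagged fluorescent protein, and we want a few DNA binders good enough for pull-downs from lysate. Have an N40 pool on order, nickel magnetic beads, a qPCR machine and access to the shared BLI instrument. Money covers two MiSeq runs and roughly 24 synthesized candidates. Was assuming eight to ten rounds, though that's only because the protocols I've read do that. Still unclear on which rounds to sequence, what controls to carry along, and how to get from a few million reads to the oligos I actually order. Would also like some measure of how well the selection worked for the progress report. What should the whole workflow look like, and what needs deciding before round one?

Plan on six to eight rounds, and let binding and sequencing tell you when to stop. Before round one, fix the buffer (match your lysis buffer, with 1 to 5 mM magnesium), obtain an unrelated His-tagged protein for counterselection, and choose a strand separation method. I would use a phosphorylated reverse primer and lambda exonuclease.

- Start with about 1 nmol of DNA, heated and cooled to fold, and 100 to 200 pmol of bead-bound protein. Bind for 30 to 60 minutes, wash three times and elute with imidazole. Fluorescence lets you check bead loading.
- From round two, counterselect against bare beads and the unrelated protein. Gradually cut the target to about 10 pmol and lengthen the washes. From round three or four, add competitor DNA and target-free lysate.
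- Measure recovery by qPCR every round, alongside a no-target bead control and a no-template control. Stop preparative PCR before the plateau to limit byproducts, and freeze half of each amplified pool.
- Once recovery is around tenfold above background, use the first MiSeq run on the starting pool, every round from two onward and the latest bead control, with 15 to 20% PhiX. Save the second for further rounds or a restart.
- Trim the primers, count and cluster sequences with FASTAptamer or AptaSUITE, and rank families by enrichment across rounds as well as abundance. Discard those also enriched on control beads.
- Order about 16 representatives of different families and two scrambled controls, keeping the primer regions. Reserve six orders for truncations. Biotinylated oligos work for both streptavidin BLI and pull-downs.

Test the best in lysate early, and against untagged target if possible. Dissociation constants in the tens of nanomolar with slow off-rates are a good goal. If nothing enriches by round eight, return to an earlier pool with gentler washes.

For the report, show target versus background recovery by round, the top families' share of reads, and BLI of the starting and final pools.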